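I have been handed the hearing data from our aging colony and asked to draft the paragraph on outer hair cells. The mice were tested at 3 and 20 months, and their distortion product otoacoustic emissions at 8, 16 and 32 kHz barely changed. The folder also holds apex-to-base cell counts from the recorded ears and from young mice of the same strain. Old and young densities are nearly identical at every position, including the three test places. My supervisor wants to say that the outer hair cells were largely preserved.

First I put the counts beside the emissions, place by place, because a claim about preservation rests on the counts. Survival is 100 × old density / mean young density at the same position, and with these densities it will be close to 100% throughout.

I would hesitate if I had only the recordings. Old mice that hear well can produce almost youthful emissions with half or more of the outer hair cells gone from the matching place. Counts from the base alone would not reassure me either, since the loss can begin at the apex.

Neither gap exists in this folder. Someone counted the very ears we recorded, covered the apex, and used a young reference of the right strain. Anatomy and function agree, so I have no discrepancy to chase and no reason to request more tissue.

I will plot both measures with their confidence intervals and write the sentence as proposed: "Outer hair cells were largely preserved at 20 months, and emission amplitudes were maintained at the levels tested."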